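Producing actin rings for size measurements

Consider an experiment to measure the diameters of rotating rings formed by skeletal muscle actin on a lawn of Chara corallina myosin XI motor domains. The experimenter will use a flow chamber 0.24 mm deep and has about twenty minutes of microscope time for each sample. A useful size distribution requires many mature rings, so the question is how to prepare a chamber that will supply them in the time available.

The most important choice is the amount of actin. Adding more seems a natural way to get more rings, but once filaments are plentiful enough to interact, heavy loading works against you. About 15 filaments/µm² yields stable rings in some ten minutes. Tripling the density yields fewer and doubles the wait. At five times the density, the surface is mainly streams, with isolated rings after about half an hour. A twenty-minute session could then make a sound motor appear incapable of forming them.

Begin by establishing the motor coating. Watch dilute filaments while raising the myosin concentration, and stop when their paths become no more curved. This takes around 0.54 µM at this chamber depth, although preparations vary. Hold that loading constant between samples, since more myosin makes smaller rings.

Next, prepare 2.4 µM filamentous actin with a small, known proportion of fluorescent filaments. Leave out methylcellulose, as concentrations of 0.5% and above destabilise rings. Allow the actin to attach in the absence of ATP, and rinse with ATP-free buffer. This order of addition is effective, though it has not been shown to make more rings than the alternative of adding actin with ATP.

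Check the coverage with the following formula:

Surface density = labelled count ÷ (area × labelled fraction).

With one filament in 1,000 labelled, for example, a field of 8,000 µm² should contain about 120 visible filaments.

Add ATP and film for 15–20 minutes, using little light to avoid bleaching. Rings start forming within a couple of minutes, but some of these fall apart, so take measurements from ten minutes onwards. Select rings that hold their position and turn the same way that single filaments curve.

These amounts are specific to this motor and actin, and a different motor or filament length needs recalibration. The optimum may also lie somewhat below 15 filaments/µm². Start at 2.4 µM, and respond to lasting streams by loading less.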